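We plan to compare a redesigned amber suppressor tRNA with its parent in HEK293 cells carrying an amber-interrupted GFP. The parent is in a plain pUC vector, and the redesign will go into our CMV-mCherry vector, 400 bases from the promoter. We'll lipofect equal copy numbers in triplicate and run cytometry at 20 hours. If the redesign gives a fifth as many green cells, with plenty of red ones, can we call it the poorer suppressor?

Your two genes differ in their surroundings as well as their sequence, since only one shares its DNA with a heavily transcribed neighbour. Using different polymerases doesn't make such neighbours independent. One can lose output, possibly because the plasmid ends up in the wrong part of the nucleus, though that is unproven.

Here the handicap falls entirely on the redesign, so you could discard a tRNA that is as good as its parent, or better.

A strong Pol II cassette on the same plasmid can by itself lower the fraction showing readthrough severalfold, to under 2% at 20 hours. Plentiful red cells won't exclude this, and neither will normal brightness in the green ones. Tandem and convergent layouts both suffer, so don't bother flipping the insert. Put the redesign in the parent's exact pUC backbone, and co-transfect the same separate mCherry plasmid with each. Add a marker-only well for background, then compare green cells as a percentage of all live cells, reporting brightness separately.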